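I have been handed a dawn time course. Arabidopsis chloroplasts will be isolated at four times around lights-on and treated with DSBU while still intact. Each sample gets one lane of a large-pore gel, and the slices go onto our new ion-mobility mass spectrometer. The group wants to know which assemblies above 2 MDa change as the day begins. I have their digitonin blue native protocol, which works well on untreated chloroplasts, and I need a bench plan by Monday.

My instinct is to keep the digitonin, since big complexes are fragile. But the DSBU goes in first, and that makes extraction my bottleneck. Cross-linked chloroplasts largely resist digitonin, even at 5%, perhaps because the crowded thylakoids become tied together. Dodecyl maltoside would give me little above 2 MDa, and Triton X-100 only somewhat more. A new spectrometer cannot detect protein left in the pellet. I should extract with SDS and trust the covalent links to keep partners together.

This is what I will do at each time point.

1. I will bring the chloroplasts to 0.3 µg chlorophyll per µL and react them with 1 mM DSBU, at 10% final DMSO, for two hours at room temperature.
2. I will add one volume of 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA, making 1% SDS.
3. After 20 minutes at room temperature, I will spin for two minutes at 20,000 × g.
4. I will load supernatant equivalent to 20 µg chlorophyll on the large-pore gradient gel. SDS provides the charge, so I will leave out Coomassie.
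5. With 0.1% SDS replacing the cathode dye, I will ramp from 0 to 100 V over 45 minutes, then to 460 V over 18 hours.

Support for this is limited, so I want a pilot first. I will hold SDS constant, vary DSBU from 0.5 to 5 mM, and include a lane without it to see whether the heavy signal needs cross-linking. I expect 1–2 mM to work. Faint staining could fool me, so summed iBAQ and cross-link counts per slice above 2 MDa will decide.

I will report masses as apparent, check that known subunits cluster, and back new partners with interprotein links. I cannot claim native structure or activity.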